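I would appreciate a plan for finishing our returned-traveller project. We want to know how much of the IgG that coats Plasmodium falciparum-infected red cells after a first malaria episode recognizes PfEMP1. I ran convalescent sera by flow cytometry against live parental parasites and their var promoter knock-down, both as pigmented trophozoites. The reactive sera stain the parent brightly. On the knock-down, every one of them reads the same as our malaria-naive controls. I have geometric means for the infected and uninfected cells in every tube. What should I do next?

The standard calculation credits everything that binds the knock-down to other antigens, and its weakness is that the knock-down may still display some PfEMP1. When appreciable staining remains, roughly half of it may be misassigned, and a better baseline comes from an SBP1 knockout or from treating the knock-down with 10 µg/mL trypsin.

Your sera, however, fall all the way to the naive level. There is no remaining signal to misassign, so you can use the standard calculation on the data you have.

First take infected minus uninfected fluorescence for every tube. Confirm that each reactive serum clears the parental naive mean by more than three standard deviations. Next, remove the corresponding naive mean from the parental and knock-down readings to obtain P and K. The PfEMP1 share is (P − K)/P, which will be close to one. Values slightly above one reflect noise around background.

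Conclude that essentially all detectable binding to this line depends on PfEMP1. The travellers could still have antibodies to antigens that this line does not display.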